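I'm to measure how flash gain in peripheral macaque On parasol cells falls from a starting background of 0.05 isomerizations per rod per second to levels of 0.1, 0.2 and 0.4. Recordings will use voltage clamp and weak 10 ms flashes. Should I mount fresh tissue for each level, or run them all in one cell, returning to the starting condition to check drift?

Revisiting a baseline makes me think about carryover, since tissue can stay altered after a treatment ends. To mislead me, the baseline response would have to depend on that past. Dark gain does: weak responses are nonlinearly suppressed, apparently less so after light, so later dark blocks can read high and hide rundown.

But my starting condition is 0.05, where that suppression is already relieved and weak responses scale linearly. At such dim levels gain settles within seconds, and I need no dark value.

Fresh tissue for each level would only sacrifice the within-cell comparison. I'll run the series in one cell, returning to the starting background with the same flashes after each step.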